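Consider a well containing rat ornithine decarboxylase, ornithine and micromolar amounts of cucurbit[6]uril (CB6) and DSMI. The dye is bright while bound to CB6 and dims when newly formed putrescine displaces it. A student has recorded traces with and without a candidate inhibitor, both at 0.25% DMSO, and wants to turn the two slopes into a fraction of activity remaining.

Each slope depends on how much bound dye is available to displace. DMSO also occupies CB6, with Ka about 1,200 M⁻¹, and 0.25% is 35 mM, vastly exceeding the dye.

Competition divides the dye's apparent affinity by 1 + Ka[DMSO]. For simple binding, the remaining signal therefore takes the form f = 1/(1 + D/H), where D is the DMSO percentage and H is the percentage that halves the signal, about 0.056.

At D = 0.25, f is below a fifth. Both slopes shrink while instrument noise remains, so dividing one by the other cannot recover the lost precision.

Keeping f above roughly 0.9 requires D of about 0.005 or less. The student should therefore use an aqueous stock, or react without reporter and dilute timed aliquots into it at least 0.25/0.005 = 50-fold, reading promptly. Product is diluted equally, so matched standards must confirm detectability. Enzyme-free wells must exclude interference by the inhibitor.

Because H is condition-dependent and sparsely documented, the student should confirm the limit by titrating DMSO with and without saturating putrescine.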